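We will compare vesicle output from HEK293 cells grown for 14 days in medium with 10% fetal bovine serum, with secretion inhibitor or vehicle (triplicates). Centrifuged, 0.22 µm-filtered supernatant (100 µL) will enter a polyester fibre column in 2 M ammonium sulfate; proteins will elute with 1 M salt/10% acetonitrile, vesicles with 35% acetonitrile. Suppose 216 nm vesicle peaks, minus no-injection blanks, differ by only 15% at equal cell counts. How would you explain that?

A vesicle leaving one of these cells enters medium already crowded with bovine vesicles, lipoproteins and several milligrams of protein per millilitre. Much of this material accompanies it through centrifugation and the 0.22 µm filter. In 2 M ammonium sulfate, they are driven onto the polyester together. The intermediate wash releases most soluble protein, but bovine vesicles and at least some lipoproteins are likely to stay until the 35% acetonitrile step. At 216 nm, their peptide bonds absorb just as those of the human vesicle do. A no-injection blank corrects for the solvent change but removes none of this background.

The background need not be extreme to matter. If the inhibitor cut secretion by 75%, the peak would fall by only 15% whenever serum supplied four fifths of the control signal. Each injection carries roughly 400 µg of serum protein, against perhaps a microgram or less of cell-derived vesicle protein, so retention of about 1% would be enough.

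The cells may also have left the intended state. Over 14 days they reach confluence unless passaged, and the inhibitor may decay or bind albumin, while released vesicles are taken up again. This could narrow a real difference, particularly without fresh drug, but it depends on the feeding schedule. The serum background is present on any schedule.

The likeliest explanation is that serum-derived material dominates both peaks, so the 15% difference cannot be read as weak inhibition. Complete medium should be incubated without cells, with drug or vehicle, and processed identically to measure that contribution. The comparison should then use washed, subconfluent cells and a 24–48 hour collection in serum-free medium with fresh inhibitor, checking viability and subtracting matched medium blanks. Vesicle-depleted serum is only a partial remedy because lipoproteins can remain. A human-specific CD63 or CD81 assay on the eluate would confirm how far cellular output actually fell.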